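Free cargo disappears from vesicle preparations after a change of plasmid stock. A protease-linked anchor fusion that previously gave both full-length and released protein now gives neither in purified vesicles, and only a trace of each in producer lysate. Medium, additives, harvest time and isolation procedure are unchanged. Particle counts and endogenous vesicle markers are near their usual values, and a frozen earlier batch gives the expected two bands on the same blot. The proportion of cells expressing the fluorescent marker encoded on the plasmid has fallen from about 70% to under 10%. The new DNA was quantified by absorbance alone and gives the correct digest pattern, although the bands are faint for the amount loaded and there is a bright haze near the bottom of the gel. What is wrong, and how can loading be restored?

The new plasmid stock is most likely contaminated with RNA. RNA absorbs at 260 nm and runs as a low haze, so the DNA concentration was overestimated and the cells received too little plasmid, with RNA also competing for transfection reagent. Loss of both bands and the fluorescent marker points to failed transfection, rather than faulty sorting or cleavage.

1. Confirm this by treating an aliquot with DNase-free RNase A and running it beside untreated stock. The haze should vanish. A dsDNA dye assay, such as Qubit, will give the true concentration. If the haze survives, suspect degraded bacterial DNA.
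2. Make a fresh endotoxin-free prep, with fresh RNase A in the resuspension buffer and without overloading the column. Alternatively, treat the stock with RNase and repurify it on a column. Simply adding more also adds more contaminant.
3. Transfect a small plate at the usual DNA to reagent ratio, using the dye-based concentration and a known good plasmid alongside. Scale up once about 70% of cells fluoresce and both bands return in lysate.

If clean DNA still fails while the control works, sequence the whole plasmid and regrow it from a verified clone. If both fail, replace the transfection reagent and thaw fresh cells.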